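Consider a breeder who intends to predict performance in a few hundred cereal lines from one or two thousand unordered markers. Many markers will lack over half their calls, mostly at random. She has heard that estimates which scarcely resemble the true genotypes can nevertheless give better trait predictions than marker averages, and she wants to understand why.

Keep markers with up to about 70% missing and impute them by random forest, even when masked calls are poorly recovered. Beginning with means, repeatedly regress each marker on the others and update its gaps with continuous predictions, using no phenotypes. Means alone are adequate up to about 20% missing per marker.

The effect is better established than its cause. Multivariate imputation improves prediction most under heavy missingness, where recovery is weakest, although the gain depends on the panel and trait and can be small. One possibility is that relatives receive similar errors, which then carry information about relationships. Another is that a low median R² conceals a minority of usefully recovered markers. Imputation might also recover population structure without improving prediction inside groups.

That last possibility matters to a breeder selecting within subpopulations. She should compare imputation with means by ridge regression on identical, repeated cross-validation folds, requiring a within-group gain larger than the variation between repeats. For selection across the panel, she should use random forest without waiting for the explanation to be settled.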